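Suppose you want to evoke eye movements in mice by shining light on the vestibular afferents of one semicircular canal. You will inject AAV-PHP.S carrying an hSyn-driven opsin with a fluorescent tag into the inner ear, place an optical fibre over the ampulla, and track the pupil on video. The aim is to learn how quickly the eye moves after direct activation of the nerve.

**1. The usual validation looks only at the vestibular ganglion, leaving the illuminated hair cells unexamined. Why does that matter?**

A neuronal promoter does not guarantee neuronal expression. In the gerbil cochlea, at least one AAV-PHP.S-hSyn vector labels inner hair cells alongside neurons, both in adults and after neonatal injection, when most are labelled. Mouse vestibular organs may behave differently, but any hair cells carrying opsin could drive the afferents through a synapse.

**2. How would you find out?**

Stain the sensory epithelium and ganglion for the reporter, with markers that distinguish hair cells from afferent endings. Count total and labelled hair cells in about three ears at your working dose and one from an untreated mouse. Call a cell positive above the non-neural background mean plus two standard deviations.

**3. Which result lets you claim direct nerve activation?**

You need labelled neurons together with an intact, unlabelled hair cell population. If hair cells are labelled, report both cell types and control for their contribution before assigning the eye movement latency to direct activation.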